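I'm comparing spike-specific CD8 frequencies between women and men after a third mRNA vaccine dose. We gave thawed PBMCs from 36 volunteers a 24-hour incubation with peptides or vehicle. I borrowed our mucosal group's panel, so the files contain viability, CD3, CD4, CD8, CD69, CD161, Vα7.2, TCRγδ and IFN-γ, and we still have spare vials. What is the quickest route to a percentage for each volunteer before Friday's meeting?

A quick CD8/IFN-γ plot could present a sex difference in MAIT abundance as a difference in vaccine memory. MAIT cells are mostly CD8+, and their numbers vary with sex and age. By 24 hours they, along with γδ and NK cells, have been stimulated by IFN-γ from the real responders and may supply most of your positive events. Vehicle wells lack that trigger, so subtracting them won't help. Nor will CD69, which rises on bystanders as well.

Fortunately, your borrowed panel has what you need.

1. Build one template that takes viable CD3+ singlets and excludes both TCRγδ+ cells and the Vα7.2+CD161-high cluster. This step matters most.
2. Gate CD8 on the remainder and calculate 100 × IFN-γ+ conventional CD8 cells / all conventional CD8 cells.
3. Deduct each volunteer's vehicle value, then compare the sexes.
4. Check that the MAIT cluster hasn't shrunk with peptide, because cells that lose markers could leak through.

If it has, restimulate spare cells after adding 10 μg/ml blocking anti-CD119 or an isotype control. Blocking this IFN-γ receptor should reduce bystander signal while sparing conventional responses.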